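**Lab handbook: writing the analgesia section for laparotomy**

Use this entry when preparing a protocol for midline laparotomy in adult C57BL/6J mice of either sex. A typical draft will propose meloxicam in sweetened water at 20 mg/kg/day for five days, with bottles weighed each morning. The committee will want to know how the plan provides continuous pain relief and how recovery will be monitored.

1. **Remove meloxicam water from the draft.** Five days causes mild to moderate gastric and small intestinal inflammation even in healthy mice. Among females, expect roughly 25% to lose 10–20% of their weight and roughly 10% to reach humane endpoints with severe lesions and peritonitis, despite fluids. Target intake also leaves plasma levels below the estimated therapeutic range late in the light phase, though nobody can yet say whether relief lapses. Neither lower doses nor postoperative use has established safety.

2. **Propose a carprofen pilot.** Carprofen in water gives more stable concentrations. Agree on its dose and the accompanying perioperative analgesia with the veterinarian.

3. **Require daily body weights.** Bottle readings cannot identify an individual in decline.

4. **Schedule plasma sampling after day one.** Sample a few mice of each sex at the end of the dark phase and the end of the light phase, because morning values alone miss an evening trough.

5. **State what forces a change.** Low evening levels or marked weight loss are sufficient, regardless of cause.

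6. **Assess pain and the gut directly.** Watch for abdominal pressing, writhing and grimacing, and name a rescue analgesic and its trigger. Include gut histology in the pilot, as injury can occur at a steady weight.

7. **Limit any injected meloxicam to short-term use.** One 5 mg/kg subcutaneous dose keeps levels in or above the estimated range for up to six hours, with briefly weaker grip and some weight loss. It can leave laparotomy pain uncontrolled, so never list it alone. Have the veterinarian plan any transition to avoid overlapping NSAIDs.

8. **Do not fill the five days with meloxicam injections.** Repeated doses of 10–20 mg/kg can produce stomach ulcers or death, and lower doses are not known to give safe, unbroken coverage.

Is carprofen certain to work? No. Its levels are steadier, but it has not been shown to relieve pain better, and its gut safety needs confirming in your animals. Submit the carprofen pilot with rescue analgesia, and make the main surgeries conditional on its passing these checks.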